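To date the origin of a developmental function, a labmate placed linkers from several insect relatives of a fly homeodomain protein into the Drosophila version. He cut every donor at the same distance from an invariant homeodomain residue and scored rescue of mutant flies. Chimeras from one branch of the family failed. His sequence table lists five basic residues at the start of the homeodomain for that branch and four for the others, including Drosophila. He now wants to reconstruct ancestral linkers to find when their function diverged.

The reconstruction should wait, because the failures coincide with the longer basic cluster. His fixed cut gave precisely those chimeras an additional charged residue next to the fly cluster. The event he dates could therefore be cluster expansion, mistaken for linker divergence. Agreement among donors from that branch is no reassurance, as they all share the same junction.

He needs to delimit every cluster in full and align them as blocks with matching ends, giving the four-residue clusters an internal gap. Each transplanted segment should start beyond the last structurally equivalent position of the preceding domain and exclude the donor cluster entirely. Reading across the finished joins should reveal only the fly's four basic residues, however long the protein becomes.

He should then compare rescue by the original constructs, the recut constructs and wild type at equivalent expression. Only impairment that survives recutting should be mapped onto the tree, and ancestral linkers need the same boundaries. The warning derives from a single pair of mouse proteins, so the branch difference may yet prove real.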